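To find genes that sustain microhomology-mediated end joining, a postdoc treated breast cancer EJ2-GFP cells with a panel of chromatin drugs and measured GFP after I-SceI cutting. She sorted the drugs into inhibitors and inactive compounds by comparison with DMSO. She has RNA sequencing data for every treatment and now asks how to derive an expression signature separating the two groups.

The signature depends on correct labels, and the inactive group is not yet secure. A drug that inhibits repair while causing nuclease-independent fluorescence can leave total GFP unchanged. Placing it among the negatives would obscure the very genes she wants.

She should first repeat each treatment, including DMSO, with and without I-SceI at the original concentration and duration. This behavior is known from just one drug and reporter pairing, so she should relabel nothing on suspicion. Drugs with unchanged background can keep their labels. Those adding appreciable background relative to the induced signal should be held out, as subtracting it gives only a rough answer.

To classify those drugs, she should pretreat for around two hours and transfect non-replicating reporter plasmids that are already cut, with intact versions in parallel for every treatment. At 24 hours, she should confirm a stable cell cycle and compute F, the reporter's positive count times mean intensity over the equivalent product for a cotransfected marker. Percent repair is 100 × F(cut)/F(intact).

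Because plasmids only approximate chromosomal repair, she should build the signature both with and without any reclassified drugs.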